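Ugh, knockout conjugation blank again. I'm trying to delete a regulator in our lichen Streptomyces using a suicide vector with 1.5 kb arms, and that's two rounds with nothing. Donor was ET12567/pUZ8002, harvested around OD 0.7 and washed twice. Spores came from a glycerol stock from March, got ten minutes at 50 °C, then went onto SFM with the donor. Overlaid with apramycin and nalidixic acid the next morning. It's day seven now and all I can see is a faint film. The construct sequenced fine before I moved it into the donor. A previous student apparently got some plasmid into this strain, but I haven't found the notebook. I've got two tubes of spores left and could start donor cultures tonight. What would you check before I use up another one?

My best bet is that transfer is too inefficient for a suicide vector, which also needs a rare recombination event. Your arms are reasonable, so I'd test transfer with an integrating plasmid such as pSET152 before redesigning anything.

First protect your spores. Scrape a little from one frozen tube onto fresh plates for a new stock, and titre a small sample, aiming for about 10⁸ viable spores per mating. Tonight, grow the donor with apramycin, kanamycin and chloramphenicol, then check the construct by digest and confirm that it carries oriT. Also spot spores on nalidixic acid alone, since some isolates are sensitive.

With fresh spores, run the knockout and pSET152 side by side, plus pSET152 into S. lividans if available. An isolate can grow on SFM yet give no exconjugants there. That's hard to predict, so also mate on casein starch agar (10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per litre, pH 7). Harvest donors at OD 0.4 to 0.6, include 10 mM MgCl₂ in both media, and compare heated with unheated spores, since 50 °C doesn't suit every strain.

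If S. lividans fails, suspect the donor, plates or overlay. If only S. lividans works, try young mycelium, different donor ratios and S17-1, which can be a better donor unless your isolate restricts methylated DNA. If pSET152 enters your isolate but the knockout doesn't, scale up, then try 2 to 3 kb arms or a temperature-sensitive vector such as pKC1139.

Keep the current plates until day 14, as that film is probably background and recombinants can be slow. An email to the previous student could also save you a round.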